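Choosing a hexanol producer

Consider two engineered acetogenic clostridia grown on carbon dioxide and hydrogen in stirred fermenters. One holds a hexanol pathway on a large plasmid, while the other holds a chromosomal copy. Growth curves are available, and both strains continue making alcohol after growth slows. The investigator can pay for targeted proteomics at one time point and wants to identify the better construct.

Place that time point at the start of stationary phase. The customary exponential sample can show a tie between strains that later differ substantially, because plasmid expression may decline even with antibiotic present. This late change may be the very trait that separates producers.

Read each strain's plateau from its growth curve, maintain the gas supply, and collect triplicate cultures before density declines. Keep pH and antibiotic treatment comparable, then rank by summed pathway enzyme per microgram of soluble protein. Support for this timing is limited, so final titers overrule a conflicting ranking.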